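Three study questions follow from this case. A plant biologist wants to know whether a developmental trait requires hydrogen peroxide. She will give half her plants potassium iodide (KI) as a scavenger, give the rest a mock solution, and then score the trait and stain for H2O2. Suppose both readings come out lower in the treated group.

**1. What would "H2O2 loss caused it" overlook?**
KI shifts superoxide staining too. Repeated dosing raises it in Arabidopsis petals, judging by unquantified images with one dye.

**2. Can she predict the direction?**
No, because labs' results differ. In ROS-overproducing mutant or pathogen-exposed Arabidopsis roots, KI lowers superoxide staining. She must check her own tissue.

**3. What should she do?**
She should stain separate samples from both groups for superoxide (dihydroethidium) and H2O2 (CM-H2DCFDA), then report each signal against mock without crediting the trait change to H2O2 loss alone.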